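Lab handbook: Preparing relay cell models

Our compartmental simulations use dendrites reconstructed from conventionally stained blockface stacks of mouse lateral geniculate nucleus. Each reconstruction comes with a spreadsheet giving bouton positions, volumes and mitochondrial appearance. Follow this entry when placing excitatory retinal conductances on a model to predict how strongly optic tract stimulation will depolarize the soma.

1. Treat pale or ambiguous mitochondria as provisional evidence, whatever the bouton's size. Inhibitory interneuron dendritic terminals (F2) can look retinal and would add false excitation.
2. Inspect each candidate's whole surface, because receiving as well as making synapses identifies F2.
3. Trace the rest, since presynaptic parent dendrites indicate interneurons, while axons with consistently pale mitochondria support retinal origin.
4. Simulate retinal drive using supported boutons, then add unresolved ones to show the uncertainty.
5. Score known interneuron terminals blind to check our staining, because evidence for this resemblance is limited and mixed.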